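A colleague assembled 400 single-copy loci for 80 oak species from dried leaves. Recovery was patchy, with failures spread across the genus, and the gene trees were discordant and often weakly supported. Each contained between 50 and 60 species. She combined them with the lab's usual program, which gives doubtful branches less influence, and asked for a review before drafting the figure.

Hybrid weighted ASTRAL is the standard choice, and its weakness is that it can slip behind unweighted ASTRAL-III when scattered absences reach about 80% per gene. That would call for Asteroid and unweighted ASTER as well as ASTRAL-III, while loci limited to particular clades would point to support-weighted ASTRID. These trees, however, retain 50 to 60 of 80 oaks, so only 25–38% are absent, and the failures span the genus. This is comfortably within the range where weighting improves accuracy. She should keep her analysis and draw the figure.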